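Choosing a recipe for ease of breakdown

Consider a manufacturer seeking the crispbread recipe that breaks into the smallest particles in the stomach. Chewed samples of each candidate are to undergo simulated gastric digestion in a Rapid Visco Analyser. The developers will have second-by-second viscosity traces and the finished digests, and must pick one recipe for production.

First secure mixing, since the paddle drags chewed cereal around a smooth cup, although reports of this are cursory. Interrupt each recipe's pilot early. If any lump rides the paddle, fit three thin, evenly spaced vertical wall baffles, leaving about 1 mm of clearance. Confirm mixing and use that cup throughout.

The resulting viscosity spikes may be fragments catching. Their duration only hints at breakdown speed and does not track final particle size. Neutralise the digests with bicarbonate, wet-sieve them that day through meshes from 3150 to 250 µm, and choose the recipe that ends finest.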